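Dear student,

Anyone seeding cells onto printed spots of gene-delivery vector would assume that rinsing keeps the spots distinct. Yet it can increase mixing, possibly by sweeping vector or barely settled cells onto their neighbours.

Microscopists have similar trouble with macrophages on the walls of embryonic brain cavities. With no tissue around them, these cells drift off during preparation and staining, and are undercounted. In both cases, routine handling seems to move what was expected to stay put. Now consider your plan.

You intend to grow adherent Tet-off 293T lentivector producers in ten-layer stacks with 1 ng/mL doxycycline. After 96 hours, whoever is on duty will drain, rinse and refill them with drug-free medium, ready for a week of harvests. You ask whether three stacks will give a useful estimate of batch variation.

You too are running liquid across something lightly anchored, and each person will pour differently. Your monolayer is as exposed as those macrophages. Rinsing tends to lower and scatter its cumulative yield, probably by loosening cells, so you might blame the line for variation that comes from people's hands.

Three stacks are a fair start, once you drop the rinse. Medium changes suffice at this dose: 20 mL left behind in 1,000 mL of fresh medium gives about 0.02 ng/mL. Have everyone drain gently and refill slowly, without delay, with warm doxycycline-free medium. Replace it at 24 hours, collect daily from 48, and compare the stacks by summing titer times volume and dividing by growth area.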